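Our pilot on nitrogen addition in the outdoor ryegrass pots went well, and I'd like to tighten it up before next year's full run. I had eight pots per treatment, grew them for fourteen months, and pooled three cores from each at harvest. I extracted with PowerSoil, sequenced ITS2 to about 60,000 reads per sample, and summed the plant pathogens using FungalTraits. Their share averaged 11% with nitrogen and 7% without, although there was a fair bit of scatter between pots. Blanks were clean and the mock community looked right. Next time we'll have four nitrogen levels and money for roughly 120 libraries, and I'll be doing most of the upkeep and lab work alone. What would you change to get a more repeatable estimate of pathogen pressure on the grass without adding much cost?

The biggest gain would come from measuring pathogens on the grass itself. Their share of soil reads can rise just because other fungi decline, and it includes species that never infect ryegrass. With clean controls and 60,000 reads, your scatter is more likely to come from the pots than from sequencing.

I would grow 14 pots at each nitrogen level and sequence roots and soil from each, giving 112 libraries plus eight for blanks, mocks and repeat extractions. Check that against the pilot standard deviation: 14 pots gives about 80% power for a four-point difference between two levels if it is around 3.5 points. If it is nearer five, sequence only roots from about 25 pots per level, provided you can manage the upkeep. Around 30,000 reads each should suffice, but test your primers on a few roots for plant amplification first.

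Arrange the pots in randomised blocks, with one homogenised soil batch, one seed lot of known endophyte status and equal plant numbers. Drip lines on a timer will save labour and even out moisture. Split the nitrogen into several doses, and take five or six cores per pot, mixing thoroughly. Harvest and extract by block, so that your working days are not confounded with treatment.

Score percentage diseased leaf area on about ten tillers per pot, blind to treatment, every month or two during the growing season. This is nearly free and catches crown rust, which soil sampling represents poorly. Note moss, liverwort and weed cover too. Moss readily colonises outdoor pots and survives weeding, and its parasites, such as Eocronartium, also count as plant pathogens. At harvest, record root browning, shoot dry mass and soil pH, since nitrogen can act through acidification. If you can afford one extra assay, use qPCR for the leading pathogens per gram of root.

Before starting, fix a list of plausible grass pathogens, because FungalTraits assigns by genus, and see whether one or two taxa drove the pilot result. Look up their hosts, then reanalyse without them and without any specialists on other plants. If the gap depends on a likely moss parasite, it says little about ryegrass, so base your power calculation on the grass pathogens and sequence a little moss to check the host. Analyse nitrogen as a trend, with block in the model. Keep the harvest season the same, and shorten the run only if you don't need direct comparison with the pilot.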